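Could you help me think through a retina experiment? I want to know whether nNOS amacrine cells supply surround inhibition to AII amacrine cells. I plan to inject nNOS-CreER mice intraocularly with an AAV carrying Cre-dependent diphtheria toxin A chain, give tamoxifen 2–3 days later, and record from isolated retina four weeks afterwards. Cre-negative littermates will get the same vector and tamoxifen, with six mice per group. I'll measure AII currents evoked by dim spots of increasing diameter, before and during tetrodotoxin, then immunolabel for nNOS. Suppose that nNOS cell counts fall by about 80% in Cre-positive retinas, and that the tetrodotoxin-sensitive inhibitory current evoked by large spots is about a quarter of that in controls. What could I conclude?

Large spots recruit inhibition from far across the retina, and its sensitivity to tetrodotoxin points to spiking, wide-field cells. Axon-bearing nNOS amacrine cells fit that description, and losing about 80% of them alongside about 75% of the current is what you would expect if they were the main source.

Could the toxin have killed neighbouring amacrine cells and reduced inhibition through general damage? It would have to be expressed in those cells or enter them from dying ones. Expression without Cre, vector toxicity, injection injury and tamoxifen effects are all shared by your Cre-negative littermates. Spread from dying cells is very unlikely, because the A chain lacks the B chain needed for efficient cell entry. The nNOS cells are also a small fraction of all amacrine cells, so their gradual death should leave the surrounding tissue largely undisturbed. General damage is therefore a poor explanation for a loss this large.

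The remaining quarter of the current could come from surviving nNOS cells, so it need not imply a second source. Ablation establishes that the cells are needed, while showing that they synapse directly onto AIIs would take stimulation or anatomy.

Provided the difference holds across mice, you could conclude that nNOS amacrine cells are required for most of the spike-dependent surround inhibition of AII cells in dim light, and are very likely its main source.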